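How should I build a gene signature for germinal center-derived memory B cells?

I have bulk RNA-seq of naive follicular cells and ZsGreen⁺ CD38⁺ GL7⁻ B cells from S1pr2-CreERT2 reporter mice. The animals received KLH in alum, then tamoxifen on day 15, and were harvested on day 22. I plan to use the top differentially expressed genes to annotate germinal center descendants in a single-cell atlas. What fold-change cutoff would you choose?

First re-sort by division history, because no cutoff will fix this input. Throughout the response, your driver also marks activated cells that bypass germinal centers, potentially half your memory sample. Cross in Vav-tTA and Col1a1-tetO-H2B-mCherry, and begin six days of doxycycline three days before tamoxifen. Each division then halves mCherry. Build the signature from mCherry-low green memory cells, which are predominantly germinal center-derived, against mCherry-high ones. Isotype gating loses genuine descendants, and antigen bait can enrich contaminants. Labs report mixed results, so confirm that your low cells carry more somatic mutations.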